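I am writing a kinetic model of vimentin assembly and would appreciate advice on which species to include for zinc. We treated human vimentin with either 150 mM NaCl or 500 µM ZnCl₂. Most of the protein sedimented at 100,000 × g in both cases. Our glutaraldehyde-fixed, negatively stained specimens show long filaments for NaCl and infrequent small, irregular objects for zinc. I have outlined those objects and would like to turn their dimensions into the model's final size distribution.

Hold off on fitting those dimensions. A full pellet paired with almost vacant grids suggests that you measured a minor remnant. Zinc can gather vimentin into bundles orders of magnitude larger than a filament, and these probably fail to survive transfer and washing.

Identify the end product first. Deposit 5 µL of 10 µM vimentin in 5 mM PIPES, pH 7.0, with 0.1 mM DTT on a slide, and blend in 5 µL of 1 mM ZnCl₂. Apply a coverslip and allow a quarter of an hour at room temperature in a humid box. Without washing, examine it by differential interference contrast, beginning at low magnification. Include drops without zinc and without protein, plus 2.5 mM zinc, the best-documented condition for hamster vimentin. Confocal imaging of a 1:4 mixture of FITC-labelled and unlabelled protein will show whether fibres contain vimentin.

If they do, add a bundled state to the model, while still taking NaCl filament dimensions from electron microscopy. Optical widths cannot tell you how filaments pack, and this much zinc far exceeds free cellular levels, so restrict the model to purified protein.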